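BES is supposed to tell ecologists how much of a lake's methane comes from methanogens: inhibit them and see what is missing. I read that in oxygenated water it can itself raise production, possibly through photosynthetic bacteria, making the methanogens look less important than they are.

Mirin can err the other way. It is meant to stop reversed DNA replication forks from being chewed away, but it also acts on a rival restart route and perhaps creates extra reversed forks, exaggerating degradation. My lesson from both is that a blocker's second action gets booked to its first.

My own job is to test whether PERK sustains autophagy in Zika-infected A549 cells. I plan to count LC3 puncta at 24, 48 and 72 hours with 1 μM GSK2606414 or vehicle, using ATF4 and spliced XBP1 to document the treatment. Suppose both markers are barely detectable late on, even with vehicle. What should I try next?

I could chase stronger signals, but underneath I am doing the same bookkeeping, with one compound and one presumed target. Coupled pathways can move together, and then the difference belongs to both. My equivalent of the rival route is IRE1α. If it supports autophagy I risk an overestimate, as with mirin, and if it restrains autophagy, an underestimate, as with BES. Blank marker lanes would reveal neither.

Those markers normally fade in this infection while the sensors stay phosphorylated. Meanwhile the drug partly suppresses IRE1α phosphorylation at 48 and 72 hours, having left it alone at 24. No analogy would have told me that, and its cause isn't known. Nor does titration separate it from PERK inhibition.

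So I will go to the sensors, blotting PERK and both phosphorylated and total IRE1α at each time, in three independent experiments. Where the IRE1α ratio falls, I will report both effects and recount puncta after depleting PERK.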